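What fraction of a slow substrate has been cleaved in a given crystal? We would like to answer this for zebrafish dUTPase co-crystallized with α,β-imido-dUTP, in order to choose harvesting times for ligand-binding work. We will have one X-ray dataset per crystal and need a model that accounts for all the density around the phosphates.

Take the product coordinates from identical co-crystals aged until their omit maps show no leaving group. The reason follows from averaging.

If a fraction q of occupied sites holds substrate and the remainder holds product, the density is

ρ = qρ(substrate) + (1 − q)ρ(product).

Provided that the cleaved fragment leaves or is disordered, only substrate contributes β- and γ-phosphate density, which therefore measures q. Both species contribute an α-phosphate, so that group appears stronger. A product oxygen at a position unused by substrate adds a peak of weight 1 − q.

Changing q rescales that peak but cannot move it. A wrong product pose therefore leaves it empty at every occupancy, mimicking a fifth bond to phosphorus.

Soaked dUMP fails in just this way for Mason-Pfizer monkey virus dUTPase with this analogue, while co-crystals aged to completion, over 4 days, provide the missing oxygen. The same behaviour remains unproven in zebrafish, so check your aged pose against any extra peak by superposition. If it fits, use it in the equation and report 1 − q as the product fraction.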